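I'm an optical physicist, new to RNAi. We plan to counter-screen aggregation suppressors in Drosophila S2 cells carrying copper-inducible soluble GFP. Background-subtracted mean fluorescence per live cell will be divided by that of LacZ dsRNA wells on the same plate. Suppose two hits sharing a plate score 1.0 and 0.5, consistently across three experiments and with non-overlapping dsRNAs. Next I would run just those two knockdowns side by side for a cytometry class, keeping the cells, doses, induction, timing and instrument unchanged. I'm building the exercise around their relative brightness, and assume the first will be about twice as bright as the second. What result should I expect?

Your two scores share a denominator, so I'd start with what dropping the LacZ wells changes. If those wells read 1,000 units above background, your hits read 1,000 and 500. Even if LacZ dsRNA itself raised or lowered GFP, that factor would cancel between hits on the same plate. A score of 1.0 needn't mean the brightness of untreated cells, but your exercise doesn't depend on that.

Could the difference itself be fragile? RNAi can silence unintended genes, but non-overlapping dsRNAs are unlikely to share those targets, and three consistent experiments argue against a stray well. The dimmer knockdown might affect copper handling, promoter activity or cell size instead of anything related to aggregation. That matters for interpreting your screen, yet any of those effects should recur with the same doses, induction and timing. The wells are separate cultures, so omitting the other knockdowns shouldn't matter either.

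That leaves background, which adds to the signal and doesn't cancel. With 50 units of autofluorescence, my example gives a raw ratio of 1,050 to 550, or about 1.9, so the compression is small for well-induced GFP. Individual S2 cells can vary far more than twofold, and the histograms will probably overlap. Still, with ten thousand cells and a standard deviation comparable to the mean, sampling error on each mean is only about one percent, leaving ordinary variation between wells as the main scatter.

I'm confident you should expect the first knockdown to be about twice as bright as the second. Build the exercise as planned, using the same background-subtracted mean per live cell.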